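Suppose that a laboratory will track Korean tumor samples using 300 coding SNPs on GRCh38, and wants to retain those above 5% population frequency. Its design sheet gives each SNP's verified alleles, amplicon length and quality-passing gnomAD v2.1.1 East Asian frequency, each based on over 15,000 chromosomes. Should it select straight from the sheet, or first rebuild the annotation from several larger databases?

Sampling noise is the obvious worry, but with 15,000 chromosomes the standard error near 5% is under 0.2 percentage points.

The task does resemble a risky one, in which variants are sorted by a threshold in a single aging resource. That goes wrong when the resource has no record of an allele and the blank is read as a low value. In tumor-only exome filtering, common inherited alleles slip through in this way and pose as recurrent mutations.

For that error to arise, some of the alleles queried must lack an entry. Here the list is closed, and all 300 already have a well-supported frequency. No decision will rest on a blank, and alleles that the release omits elsewhere are not candidates for this assay.

The laboratory should use the sheet. It can sort on the East Asian column, retain the SNPs above 5%, and order their primers.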